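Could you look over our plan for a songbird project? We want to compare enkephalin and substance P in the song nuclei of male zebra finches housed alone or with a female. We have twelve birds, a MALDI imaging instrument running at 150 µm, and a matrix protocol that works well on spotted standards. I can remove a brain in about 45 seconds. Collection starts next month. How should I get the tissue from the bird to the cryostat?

Most people would drop the brain straight into cold isopentane. That only suspends the peptidases, which cut until the tissue freezes and probably restart during thaw-mounting. Losses differ between regions, so a nucleus could look empty simply because its peptides were digested.

Destroy the enzyme activity with heat before you freeze anything. Bring a conductive heat stabilizer to 95 °C beforehand. Load the whole fresh brain, evacuate the holder, and start the structure-preserving program for fresh tissue within a minute of decapitation, with the same delay for every bird. Let the cycle finish so that the center is heated, then freeze and store at −80 °C.

Many intact peptides should give severalfold more signal. That expectation comes from rat brain, so try a few spare finches with and without heating. In each nucleus, divide the substance P(1–9) intensity by that of intact substance P. The ratio should drop, with the parent rising and the fragment falling. Mild flattening and small holes are usually acceptable at 150 µm, but confirm that your smallest nuclei remain recognizable.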